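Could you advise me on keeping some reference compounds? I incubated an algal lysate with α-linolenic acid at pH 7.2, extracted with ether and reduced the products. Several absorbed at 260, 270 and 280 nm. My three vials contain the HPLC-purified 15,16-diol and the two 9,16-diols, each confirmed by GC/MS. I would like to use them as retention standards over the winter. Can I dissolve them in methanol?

Go ahead and dissolve them in methanol, then store them at −80°C under argon in amber vials. Check their spectra and retention times before use, as you would for any standard.

Methanol causes trouble when a crude extract still contains the 15,16-epoxytriene, which apparently can survive neutral incubation and ether extraction. That epoxide slowly reacts with the solvent to give two 9-methoxy-16-hydroxy artifacts in equal amounts. Your vials hold purified, identified diols, so there is no epoxide ring to open and no need for a comparison in another solvent.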